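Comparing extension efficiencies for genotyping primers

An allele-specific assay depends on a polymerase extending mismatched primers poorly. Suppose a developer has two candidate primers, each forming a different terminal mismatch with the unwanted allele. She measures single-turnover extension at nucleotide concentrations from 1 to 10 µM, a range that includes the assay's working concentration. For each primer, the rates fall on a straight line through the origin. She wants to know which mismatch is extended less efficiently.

Straight lines of this kind arise when nucleotide is too dilute to occupy more than a small fraction of the active sites. The usual expression, rate = kpol[N]/(Km + [N]), then reduces to rate = (kpol/Km)[N], where [N] is the nucleotide concentration.

Mismatch extension needs more care when rates are followed toward saturation and the midpoint is interpreted as an affinity. That midpoint can be several times the net Kd, possibly because a second nucleotide binds weakly and hastens chemistry. Evidence for this explanation is limited, but an affinity claim does call for an independent binding measurement.

Here the concentrations stop at 10 µM and the rates remain proportional to them. Even the first site is mostly empty, so a route requiring a second, weaker site contributes negligibly. The ordinary analysis therefore applies. Fit each line, report its slope as the specificity constant with a confidence interval, and take the ratio of the slopes. The primer with the smaller slope is extended less efficiently on the unwanted allele.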